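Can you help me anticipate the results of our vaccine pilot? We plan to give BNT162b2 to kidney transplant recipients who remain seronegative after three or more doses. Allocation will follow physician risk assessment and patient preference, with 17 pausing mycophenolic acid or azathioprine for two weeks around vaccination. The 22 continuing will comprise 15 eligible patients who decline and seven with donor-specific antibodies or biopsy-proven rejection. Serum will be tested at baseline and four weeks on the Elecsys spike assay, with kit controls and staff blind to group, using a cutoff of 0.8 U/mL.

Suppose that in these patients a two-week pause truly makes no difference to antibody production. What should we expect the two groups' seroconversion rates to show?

Let's start with who ends up in each group. All seven patients with donor-specific antibodies or rejection continue treatment, and they may be more heavily immunosuppressed. That could make pausing look helpful even when it does nothing.

We can size that up. Suppose, as a rough figure, that 30% of eligible patients respond to another dose. We then expect about five of the 17 who pause and four or five of the 15 who decline. If the other seven respond half as often, the continuing group comes to about 25%. If none responds, it comes to about 20%. So even the extreme case produces a ten-point gap, worth about two patients. The likely gap is smaller, because everyone has already failed at least three doses, and a history of rejection need not mean intensive treatment now. There is also no strong reason to expect those who decline to respond very differently.

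We should also consider antibody that patients didn't make themselves. The 0.8 U/mL cutoff is low enough for immunoglobulin given for rejection, or an anti-spike monoclonal, to turn a sample positive. However, baseline testing should reveal earlier doses, so this would need treatment within our four-week window. Nothing in the plan suggests that, and the medication records will settle it.

Now we set these against ordinary sampling variation. With 17 and 22 patients, the standard error of the difference is roughly 14 percentage points, larger than the plausible allocation bias.

We should therefore expect broadly similar seroconversion rates, probably a minority in each group, such as five of 17 and five or six of 22, with no statistically convincing difference. A small tilt towards the pause group is possible, and comparing the 17 with the 15 eligible decliners will help check it. A pilot this size could not, however, exclude a moderate benefit.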